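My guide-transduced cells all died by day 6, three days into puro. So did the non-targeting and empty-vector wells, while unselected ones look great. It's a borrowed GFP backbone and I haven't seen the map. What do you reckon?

I reckon the backbone has no puromycin resistance gene. Many guide vectors carry GFP in its place, and losing the empty-vector and non-targeting wells too points to selection rather than your guides.

Ask the lender for the map, and check your transduced, unselected cells for GFP today, ideally by flow against untransduced cells. That helps separate three possibilities:

1. If plenty are green, the virus worked and the resistance cassette is probably missing or for another drug. Whole-plasmid sequencing will settle it in a day or two. You can sort on GFP, use the correct antibiotic, or move the guides into lentiGuide-Puro if your cells already express Cas9.

2. If few or none are green, transduction probably failed and puro killed the cells as it should. Test the virus on 293T cells to distinguish a bad prep from hard-to-infect cells, and check that your packaging plasmids suit the backbone. Then try fresh or concentrated virus with 4 to 8 µg/mL polybrene, spinning at about 800 g for 60 to 90 minutes if the cells tolerate it.

3. If they're green and the cassette is intact, the dose may be too high for its expression level. Recheck the stock dilution and run a kill curve from about 0.25 to 5 µg/mL, choosing the lowest dose that kills untransduced cells in three days. Treat transduced cells in parallel: if the green ones die at that dose too, sort them or change to a promoter that works better in your line.

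Your timing was fine, since three days is normally enough for resistance to develop. On the repeat, include a known puro-resistant virus and an untransduced well under selection.

Hang on to the unselected wells. If they got virus and have a decent GFP fraction, sorting them could rescue this experiment. While you have the map, check whether it carries Cas9 or expects the cells to supply it.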